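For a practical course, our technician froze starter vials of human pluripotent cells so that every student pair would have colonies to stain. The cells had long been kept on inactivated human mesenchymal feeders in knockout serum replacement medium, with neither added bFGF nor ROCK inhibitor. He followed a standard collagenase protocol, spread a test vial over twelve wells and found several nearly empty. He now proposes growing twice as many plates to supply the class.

Before doubling the plates, he should try dissociating the cells fully. Standard protocols preserve clumps, yet with these feeders and no added bFGF, freezing single cells can produce more colonies without ROCK inhibitor. He should disperse a well with Accutase, dilute, strain, pellet and freeze it in DMSO as usual. Recovery needs fresh mesenchymal feeders and no bFGF, which would reduce the yield. No particular gain is assured, so he should compare day 12 colonies per harvested well against a matched collagenase vial, then check markers and karyotype.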